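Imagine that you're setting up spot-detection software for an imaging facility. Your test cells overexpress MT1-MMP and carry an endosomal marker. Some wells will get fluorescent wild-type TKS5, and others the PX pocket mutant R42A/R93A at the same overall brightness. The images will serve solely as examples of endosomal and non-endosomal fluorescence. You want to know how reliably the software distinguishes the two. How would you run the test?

You would run it with exactly those two constructs.

Some of you will remember that this mutant has a catch. People call it lipid-binding deficient, but it has two defects. Change arginine 42 alone to alanine and binding to lipid strips disappears, while in cells like these the protein still associates with MT1-MMP and mostly finds endosomes. Change arginine 93 alone and most strip binding survives, but association and recruitment vanish. So anyone asking why the double mutant leaves endosomes has to take it apart, and compare the singles for lipid binding, partner association and location. Otherwise lipid gets all the credit.

Now look at what our images are for. They are examples of two appearances. We need a protein that is off endosomes and just as bright as one that is on them, and the double mutant supplies that. The software sees the same pixels whatever the molecular reason.

So do the usual things. First, image both sets of wells with identical settings, avoiding saturation. Second, outline endosomes using the marker channel, so that you have regions to measure even when TKS5 is absent from them. Third, subtract background and divide the intensity inside those outlines by that of the surrounding cytoplasm. Fourth, choose your threshold on one group of wells and then freeze it. Fifth, apply it to wells the software has never seen, and count how often it calls a mutant cell positive or a wild-type cell negative. Finally, inspect the disagreements by eye, to see whether poor focus or bad outlines explain them.

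In the facility's records, describe the mutant as the non-endosomal reference. Extra mutants, pull-downs and inhibitors would do nothing to change those error rates, so plate the two constructs and test your software.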